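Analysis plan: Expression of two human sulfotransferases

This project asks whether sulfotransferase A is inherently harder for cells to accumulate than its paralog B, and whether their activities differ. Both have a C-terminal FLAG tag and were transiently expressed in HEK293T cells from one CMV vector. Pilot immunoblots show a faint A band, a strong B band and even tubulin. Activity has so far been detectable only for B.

1. Both coding sequences will be moved into a second vector before any work on translation or degradation. We will inspect the sequence from promoter to start codon and select a vector with a different 5′ untranslated region, leaving tags and Kozak sequences unchanged. This takes priority because a vector can limit related sequences very unequally, enough to produce the whole pilot difference. Replication, loading controls and transfection controls cannot detect that. The supporting evidence is limited, and neither the frequency nor the mechanism is established.

2. All four combinations will be transfected in parallel in independent experiments, using at least two preparations of every plasmid. Serial lysate dilutions will establish that faint and strong bands are both quantifiable.

3. FLAG signal will be divided by tubulin signal, and R = normalized A / normalized B will be calculated within each vector. We will test the protein-by-vector interaction on log signals, with experiment as a blocking factor. A brighter A band alone will not settle the question, since B may also increase.

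4. A change in R will be reported as vector-dependent relative expression. If R approaches one, neither enzyme will be described as inherently poorly expressed. If the gap remains, we will regard an intrinsic cause as more plausible and proceed to mRNA and turnover measurements.

5. Activities will be compared at matched, measured FLAG levels, using different vectors for A and B if necessary. Background from empty-vector cells will be subtracted, and normally expressed catalytically dead mutants will confirm specificity. The pilot's lack of activity for A could reflect too little enzyme.

6. If the second vector cannot be tested, the report will name the original one and state that A accumulated less than B from that vector in HEK293T cells. It will add that this may depend on the construct and establishes no intrinsic difference. No outcome will be used to infer endogenous abundance.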